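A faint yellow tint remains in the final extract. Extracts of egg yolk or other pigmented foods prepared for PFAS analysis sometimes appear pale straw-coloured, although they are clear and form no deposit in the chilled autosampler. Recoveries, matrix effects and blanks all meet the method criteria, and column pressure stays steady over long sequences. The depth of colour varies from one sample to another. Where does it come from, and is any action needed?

No action is needed. The tint almost certainly comes from traces of carotenoids, mainly lutein and zeaxanthin in egg yolk, which dissolve in methanol or acetonitrile and partly survive cleanup. Its depth varies with the hens' feed, or the natural pigment content of other foods, and says nothing about PFAS levels.

Your recoveries, matrix effects, blanks and steady pressure show that the cleanup is doing its job. Adding more graphitised carbon just to remove the colour could cost you long-chain PFAS, so carry on with your usual guard column and high-organic wash at the end of each gradient. Look again only if darker extracts begin to show lower internal standard responses.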